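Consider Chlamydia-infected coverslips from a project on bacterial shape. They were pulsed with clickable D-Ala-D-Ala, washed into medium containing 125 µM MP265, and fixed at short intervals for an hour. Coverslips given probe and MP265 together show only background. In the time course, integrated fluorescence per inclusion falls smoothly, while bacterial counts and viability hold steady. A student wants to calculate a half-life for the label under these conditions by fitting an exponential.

Wall label L rises through incorporation at rate I and falls through removal at rate kL, so dL/dt = I − kL.

Trouble arises when probe retained after washing keeps I above zero. The signal then tends toward I/k, and a simple decay fit can badly understate turnover. Here the chase medium already contains MP265, and the coverslips that received it with probe show that it prevents incorporation. Any retained probe goes unused, so I is effectively zero and the student's plan is sound.

The balance reduces to dL/dt = −kL. Integrating, and allowing for a constant residual signal, gives L(t) = A·exp(−kt) + C. The decaying part halves when exp(−kt) = 1/2, so the half-life is ln(2)/k.

The student should subtract background and fit A, k and C to the existing measurements. No growth term is needed, because division only redistributes label within an inclusion. Steady counts and viability argue against lysis. The result should be reported as the label's half-life during synthesis arrest, since degradation might differ in untreated bacteria.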